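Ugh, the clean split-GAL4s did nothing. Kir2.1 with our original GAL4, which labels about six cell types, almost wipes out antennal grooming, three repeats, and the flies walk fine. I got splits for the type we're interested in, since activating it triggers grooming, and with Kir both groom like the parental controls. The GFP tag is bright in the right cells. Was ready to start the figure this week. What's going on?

My best bet is that your cell type can trigger grooming but isn't required for it. The original GAL4 probably also silences a parallel pathway, or another type that carries the whole effect. Two technical explanations are also worth checking:

- The splits may label only some cells of your type, leaving enough to do the job. Count them against the original line, and try a more complete split if they fall short.
- Kir may not silence them fully. Bright GFP makes this less likely, but you can coexpress CsChrimson and see whether Kir abolishes light-evoked grooming, with UAS-GFP replacing Kir in the control. If it doesn't, try tetanus toxin or GtACR1, which also avoids developmental compensation.

Do the counts first, since you may already have the stacks. The most informative cross is the original GAL4 driving Kir with your type spared by GAL80, if a suitable LexA line exists to drive it. Restored grooming would point to redundancy, while a persisting defect means silencing the other types is enough. Otherwise, silence those types with their own splits, alone and together with yours. Try a weaker antennal stimulus too, because a strong one can hide a partial contribution.

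You can still start the figure with the activation and both silencing results, as long as you don't attribute the broad line's phenotype to your type.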